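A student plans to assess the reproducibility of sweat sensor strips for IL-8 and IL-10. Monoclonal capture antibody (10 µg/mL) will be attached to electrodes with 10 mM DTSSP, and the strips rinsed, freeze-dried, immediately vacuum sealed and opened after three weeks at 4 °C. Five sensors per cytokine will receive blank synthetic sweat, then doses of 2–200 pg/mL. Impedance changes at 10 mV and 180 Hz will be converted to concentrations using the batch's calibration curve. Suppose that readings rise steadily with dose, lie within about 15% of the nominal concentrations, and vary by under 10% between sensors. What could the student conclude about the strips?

The cytokine must stay in solution, reach an active antibody and alter the electrode interface, after which the calibration curve turns that change into a concentration. At picogram levels, some may be lost to tubes or the strip itself. Standards prepared in the same synthetic sweat and handled alike would share that loss, however, and erratic losses large enough to matter would have shown up as scatter or poor recovery.

At the capture step, freeze-drying and storage could inactivate some antibody. Dry, sealed storage at 4 °C for three weeks is mild, though, and the results limit how much this can matter. If the curve came from fresh strips, substantial loss of response would produce consistently low readings, which agreement within 15% argues against. If it came from equally stored strips, a uniform loss would be absorbed into the calibration. The percentage of activity retained would then be unknown, but the strips would still be shown to respond adequately and consistently.

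At the readout, successive doses leave bound cytokine behind, and a rehydrating electrode can drift with time. Carryover is accounted for if calibration uses the same dosing sequence. Drift would have to mimic the dose response across a hundredfold range, on five sensors for each cytokine, to explain the result. That is less likely than binding, and repeated blank additions to a spare strip would readily check it.

The student could reasonably conclude that this batch of strips, after freeze-drying and three weeks at 4 °C, measures IL-8 and IL-10 reproducibly over 2–200 pg/mL in synthetic sweat, with under 10% variation between sensors and readings within about 15% of nominal. Antibody damage does not undermine that conclusion. Agreement between batches, longer shelf life and selectivity in real sweat would each need their own tests.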